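When is a broken protein different from no protein?

Yeast adapting to high salt acquires apparently crippling mutations in the gene PMR1. These confer resistance, yet deleting the gene makes cells salt sensitive, possibly because the mutant proteins retain some function that the deletion takes away.

In migrating neurons, an overexpressed cadherin stripped of its adhesive region might seem a harmless label. It can halt migration altogether, probably because its inner tail competes for the native protein's partners. In both cases, what remains seems to act.

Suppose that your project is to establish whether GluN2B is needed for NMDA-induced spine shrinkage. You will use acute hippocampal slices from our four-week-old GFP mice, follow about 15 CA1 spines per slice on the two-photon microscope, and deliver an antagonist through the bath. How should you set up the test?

An antagonist likewise leaves a protein behind, with whatever activities it fails to block. Here the remainder preserves a normal response. The allosteric inhibitor Ro 25-6981 can halve NMDA receptor current, but shrinkage depends on agonist binding and the GluN2B tail, and needs no ion flow. Spines therefore shrink regardless, falsely clearing GluN2B. Block the glutamate site itself:

1. Preincubate slices for 40 minutes in vehicle or 2 µM conantokin-G, a competitive GluN2B antagonist.
2. Keep the treatment present throughout imaging.
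3. Record a 30-minute baseline, then apply 20 µM NMDA for three minutes.
4. Compare volumes at 50–60 minutes, with animals as replicates, expecting the peptide to prevent most shrinkage.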